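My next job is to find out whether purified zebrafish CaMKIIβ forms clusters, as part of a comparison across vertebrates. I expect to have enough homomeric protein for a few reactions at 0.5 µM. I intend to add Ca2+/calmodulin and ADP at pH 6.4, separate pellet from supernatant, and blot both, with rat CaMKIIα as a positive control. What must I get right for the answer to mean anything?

I will spin the pre-cleared, induced protein at 100,000 × g for 30 min at 4 °C, beside matched non-induced controls. With the major adult-brain rodent β at this concentration, induction shows clearly at that force and barely at the 16,000 × g that works for α. My α control therefore cannot vouch for a gentle spin. The fish protein may behave differently, so the hard spin is my starting point, and I will check that its non-induced pellet leaves room to see an increase. I will score it on the high-speed comparison.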